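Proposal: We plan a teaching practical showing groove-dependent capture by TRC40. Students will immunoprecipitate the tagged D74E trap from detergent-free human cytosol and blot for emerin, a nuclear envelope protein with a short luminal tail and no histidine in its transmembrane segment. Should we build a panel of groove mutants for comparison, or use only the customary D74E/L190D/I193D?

Review: The second design lets a small substitution stand for a lost function. Such controls can mislead, because the altered protein is still present and may go on working with some partners. Here, that would require a client that the mutant can still hold. Golgins with a central transmembrane histidine are such clients, possibly because the aspartates create an accommodating negative patch. They stay bound and can be mistaken for groove-independent partners.

Emerin lacks that residue, however, and its recovery is known to fall strongly with these substitutions. A panel would add nothing to the demonstration. Use the customary mutant beside D74E, with the usual empty-vector and wild-type lanes. Have students divide emerin signal by bait signal, and read the drop as evidence of ordinary groove binding.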